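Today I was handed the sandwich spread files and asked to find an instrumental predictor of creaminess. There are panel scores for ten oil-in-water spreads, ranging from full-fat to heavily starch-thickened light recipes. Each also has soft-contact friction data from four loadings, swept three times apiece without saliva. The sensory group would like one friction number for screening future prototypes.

Before correlating anything, I need to decide what counts as a spread's friction. My reflex is to skip the first sweep and average the others. But each pass works the spread further, and the light recipes may lose the most friction. That shortcut could remove the very contrast the panel noticed.

I will build three tables, one per sweep, with sweep 1 retained. Each entry will be the mean of four fresh loadings for one spread at one speed, with its standard deviation alongside. I will also check that timings matched and that high initial friction returns on reused pins, which would exclude permanent wear as the cause.

Then I will correlate creaminess with friction across the ten spreads at every speed, separately for each table. A later sweep might predict best, but none is established as representing the mouth.

Searching so many correlations with ten related recipes invites a lucky winner. I will specify my candidate by both sweep number and speed, then test it on new spreads before anyone screens with it.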